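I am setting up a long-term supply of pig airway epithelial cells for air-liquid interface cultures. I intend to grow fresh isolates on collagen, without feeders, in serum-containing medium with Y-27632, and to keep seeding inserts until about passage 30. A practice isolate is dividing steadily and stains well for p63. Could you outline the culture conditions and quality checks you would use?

The usual approach is to expand in an ordinary CO₂ incubator and monitor growth and markers, but those checks miss a serious defect. By about passage 30, cells expanded in ambient oxygen still look healthy, yet almost always detach within two weeks of airlift. Lowering oxygen at that stage does not save them.

1. From isolation, incubate at 2% O₂ and 5% CO₂, balance nitrogen, humidified at 37 °C.
2. Use collagen I and 3:1 DMEM:F12 with 10% serum, cFAD supplements and 10 µM Y-27632. Bank cells periodically.
3. Seed inserts at 200,000 cells/cm². At confluence, after two to four days, supply differentiation medium from below only.
4. Differentiate in ambient oxygen and retain Y-27632, since late monolayers tend to develop gaps without it.
5. Follow each donor's pilot inserts for at least three weeks at your working passage, checking attachment, resistance, cilia and mucins.

The evidence comes from one laboratory, and 2% is not a proven optimum, so let those pilots decide whether a bank is usable.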